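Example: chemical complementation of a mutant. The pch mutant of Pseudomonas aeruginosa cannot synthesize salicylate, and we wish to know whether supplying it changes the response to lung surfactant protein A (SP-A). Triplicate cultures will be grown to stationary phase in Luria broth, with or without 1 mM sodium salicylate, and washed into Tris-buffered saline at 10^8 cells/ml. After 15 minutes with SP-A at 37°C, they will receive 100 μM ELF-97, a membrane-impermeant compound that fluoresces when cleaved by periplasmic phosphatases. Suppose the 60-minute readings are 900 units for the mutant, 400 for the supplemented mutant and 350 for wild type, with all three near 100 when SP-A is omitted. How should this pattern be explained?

I start by subtracting the readings without SP-A, which leaves 800 units for the mutant, 300 for the supplemented mutant and 250 for wild type. Supplementation thus removes about 90% of the mutant's excess signal. Since ELF-97 must cross the outer membrane to meet the phosphatases, this looks like restored resistance to permeabilization.

Could salicylate be lowering the signal directly? It absorbs ultraviolet light, fluoresces and binds metals, so I can imagine it disturbing the optics or a metal-dependent phosphatase. But it is supplied during growth and then washed away. A rough hundredfold dilution in washing leaves 10 μM, too little to plausibly remove 60% of the response. Reduced phosphatase production is possible, but it would need to be nearly threefold, and the matching baselines give no hint of it.

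Tris is not inert either, because it loosens the outer membrane by displacing cations that bridge lipopolysaccharide. A fragile mutant might therefore leak in the buffer alone. Yet all three preparations read about 100 without SP-A, so Tris may set the overall sensitivity but does not itself produce the difference.

I also consider that millimolar salicylate can alter porins, efflux and other gene expression, which might protect any strain. That would have to be a large effect, and one that happens to land almost at the wild-type level. Replacing the very metabolite the mutant lacks is the simpler explanation, although a supplemented wild-type culture would show how much protection is general.

I read this as chemical complementation. Loss of salicylate synthesis makes the outer membrane more susceptible to SP-A, giving about three times the wild-type signal, and growth with salicylate restores resistance almost fully. The protection probably reflects a cell state established during growth. These data do not distinguish whether salicylate itself or its product, the siderophore pyochelin, is responsible.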